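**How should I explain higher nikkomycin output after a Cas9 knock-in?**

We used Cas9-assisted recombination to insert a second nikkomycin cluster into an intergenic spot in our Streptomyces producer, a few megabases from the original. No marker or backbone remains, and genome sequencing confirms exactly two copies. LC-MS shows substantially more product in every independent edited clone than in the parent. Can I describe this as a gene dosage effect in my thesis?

**Best answer**

You cannot yet. Clean editing removes worries about the backbone, but your second cluster still lives in a different part of the chromosome, just as it would with a phage integrase. Comparing it with the parent tests number and position together. A single transplanted cluster can sometimes lift output severalfold, enough to match a two-copy strain.

Delete the original cluster from the parent, covering all the genes in your insert if possible, and check that production ceases. Then repeat your knock-in at the identical spot and confirm that there is one copy. Grow several independent clones alongside the parent, the two-copy clones and a control with a small inert insert at that spot.

If the transplanted copy only restores control output, dosage is supported. If it reaches the two-copy level, the move is sufficient. A result between those points to both.

Position effects in native producers have limited support, and groups get different answers, so test yours. Until then, write that the insertion increased output through copy number, chromosomal context or both.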